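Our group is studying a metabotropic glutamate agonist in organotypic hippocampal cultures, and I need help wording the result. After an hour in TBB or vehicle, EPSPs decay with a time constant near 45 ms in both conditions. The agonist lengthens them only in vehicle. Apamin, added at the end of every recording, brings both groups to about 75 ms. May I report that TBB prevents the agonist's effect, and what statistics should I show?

A quick claim of blockade would be wrong if TBB had already prolonged the EPSPs through an SK-independent action, leaving no room for more. That situation calls for measuring SK current directly. Your baselines match, however, and apamin still lengthens decay fully in TBB, so there is no such ceiling.

Go ahead and report the block as consistent with CK2 involvement. Show each cell's agonist-to-baseline ratio and the between-group difference with its confidence interval. TBB has behaved differently in different labs, so recheck unnormalized decay whenever you change preparations.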